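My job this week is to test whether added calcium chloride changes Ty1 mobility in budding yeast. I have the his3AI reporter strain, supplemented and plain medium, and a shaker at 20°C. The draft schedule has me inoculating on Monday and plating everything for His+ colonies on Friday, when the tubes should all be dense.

Friday is too late. By early stationary phase, apparent rates can be about sixfold lower, and a calcium effect visible in growing cells may disappear. Refreshing dense cultures at 30°C won't help, because the His+ fraction declines as they double.

I will start at 5,000 cells/mL and harvest each condition at a measured 10⁷ cells/mL, after checking that this is mid-exponential in both media. Each then gets about eleven doublings, on its own schedule. I will plate at once on histidine-free and rich agar and divide His+ by viable counts, correcting for dilution.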